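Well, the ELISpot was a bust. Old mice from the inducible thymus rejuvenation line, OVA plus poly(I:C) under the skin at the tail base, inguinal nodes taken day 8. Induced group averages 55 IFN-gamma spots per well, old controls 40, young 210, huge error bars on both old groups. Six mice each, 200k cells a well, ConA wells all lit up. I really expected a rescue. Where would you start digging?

I'd start by checking whether new T cells actually reached those nodes. The young and ConA wells say the assay worked, though six noisy mice per group could hide a modest rescue.

My first suspect is too little thymic output, or too little time. Regrowth takes weeks, and refilling the naive pool takes months. If yours is the epithelial Myc line, perhaps only a third regrow despite good induction, so you may have had just two responders. Plot each mouse's spots against thymus weight, if you have it, and bleed the remaining cohort for absolute counts of naive (CD44-low, CD62L-high) CD4 and CD8 cells. Big thymuses with few naive cells argue for waiting, and I'd allow at least three months after induction.

Next is the node itself. Skin-draining nodes atrophy early with age and become poor at recruiting and keeping new T cells, so regrowth can partly refill the spleen while barely helping inguinal nodes. Compare naive counts in blood, spleen and inguinal nodes from a few unimmunized mice per group. If only the nodes lag, immunize intraperitoneally or intravenously and read the spleen.

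Third is weak priming by old dendritic cells. Transfer about 500,000 dye-labeled, congenically marked young OT-I cells into each group, immunize the next day and look three days later. Poor entry into nondraining nodes implicates the nodes, while normal entry with little division in draining ones points to priming, which adding agonist anti-CD40 may help (pilot a low dose, as old mice tolerate it badly). Normal expansion sends you back to T cell supply.

For the repeat, use 10 to 12 mice per old group. With the Myc line, induce at least three times that, classify them before immunizing by ultrasound calibrated against thymic cell counts, and analyze enlarged, unenlarged and control mice separately. Plate 200,000 and 400,000 cells in triplicate with unstimulated wells, and test SIINFEKL separately from the CD4 peptide. Add a tetramer stain, and fall back on a day 21 boost if counts stay low.

Today, if you kept the cell yields, recalculate as background-subtracted spots per node. Equal cell numbers per well would hide a rescue that made the nodes bigger.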